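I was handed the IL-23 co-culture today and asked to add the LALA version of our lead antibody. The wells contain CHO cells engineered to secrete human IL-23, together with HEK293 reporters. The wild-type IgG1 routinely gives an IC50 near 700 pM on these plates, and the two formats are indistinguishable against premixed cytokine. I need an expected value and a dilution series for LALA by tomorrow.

Should I allow for LALA being tenfold weaker? I would with CD64-positive producers, where anchoring seems to spare wild-type IgG1 the difficulty of intercepting freshly secreted cytokine. But neither CHO cells nor these reporters carry CD64, so the wild type has no anchor to lose. Any penalty from continuous secretion is already included in its 700 pM, which came from this same co-culture. I will predict about 700 pM for LALA too, run both through twelve threefold dilutions from 70 nM, and compare four-parameter fits after checking the plateaus.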